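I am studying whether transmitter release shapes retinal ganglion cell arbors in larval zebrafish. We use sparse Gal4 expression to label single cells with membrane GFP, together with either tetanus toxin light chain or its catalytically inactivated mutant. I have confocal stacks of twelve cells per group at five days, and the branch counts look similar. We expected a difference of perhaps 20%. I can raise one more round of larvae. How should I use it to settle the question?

Add larvae whose labeled cells express GFP alone, and raise them alongside fresh larvae of both existing groups. Your similar counts could mean that neither construct affects branching or that both do. In flies, the inactivated construct IMPTNT-V can slightly alter branching and may retain some activity. That evidence is thin and may not apply to your mutant, but the GFP-only cells let you check.

1. Match the driver, reporter, background and age across all three groups. Keep the mutant, because it controls for expressing the extra protein. If microscope time runs short, image fewer regions.

2. Trace isolated cells, counting dendritic and axonal branch points separately. Opposite changes in the two compartments can cancel in a total.

3. For each compartment, calculate the means R for GFP alone, I for the mutant and T for active toxin. Report three differences with confidence intervals: T − R for the total change, I − R for the mutant's own effect, and T − I for what active toxin adds.

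4. Read I − R first. Your present comparison equals (T − R) − (I − R), so if the toxin added 20% to the baseline count and the mutant added 5%, you would see only three quarters of the change. Call the mutant neutral only if its interval excludes shifts that would matter beside your expected 20%.

5. Look at the order of the means. If I falls between R and T, your original comparison may understate the effect. If I and T move equally far from R, either residual activity or a nonspecific effect could be responsible. Check GFP brightness too, since dim twigs are easily missed.

6. Before crediting any change to lost activity, repeat the experiment with the potassium channel Kir2.1. The toxin disrupts vesicle trafficking and could impair axon growth directly.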